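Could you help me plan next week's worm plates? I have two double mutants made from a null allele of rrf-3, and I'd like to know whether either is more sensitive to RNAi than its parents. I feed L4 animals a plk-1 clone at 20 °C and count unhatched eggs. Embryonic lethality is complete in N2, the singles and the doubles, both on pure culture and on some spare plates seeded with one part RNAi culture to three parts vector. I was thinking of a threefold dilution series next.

Your threefold series is the right next step. I would crowd the mixtures between 50% and 100% if the clone worked poorly in wild type, because a sensitive mutant can then be barely over the threshold and lose its phenotype after a small dilution. Your clone still kills all N2 embryos at 25%, so the transition lies lower and you need a wide search.

1. Grow the RNAi and vector bacteria together under the same conditions, in separate tubes, and match their densities so that volume fractions reflect dose.

2. Make the 25% mixture again. Carry one volume into two volumes of vector culture four times in succession, giving about 8%, 3%, 1% and 0.3%.

3. Titrate on the more sensitive single mutant, presumably rrf-3, and include a double if you have spare plates. Keep parental age, feeding time and the egg collection window constant.

4. Select the strongest mixture giving roughly 5–20% lethality, provided that is distinguishable from the vector background. A low baseline suits a test for increased sensitivity. If two mixtures straddle that range, test between them. If lethality remains high throughout, extend the series.

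5. Test each double beside both parents on a single batch of plates. Include vector-only plates for every genotype, since the mutations may reduce hatching themselves. Stay at 20 °C, because rrf-3 loses fertility at higher temperatures.

6. If all strains come out near zero or near complete lethality, adjust the dose and repeat. Neither outcome shows that they are equally sensitive.

7. Confirm any enhancement with an inherently weak clone, such as myo-2 scored for L1 arrest. A double that exceeds both parents supports separate pathways only if your second allele is also null.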